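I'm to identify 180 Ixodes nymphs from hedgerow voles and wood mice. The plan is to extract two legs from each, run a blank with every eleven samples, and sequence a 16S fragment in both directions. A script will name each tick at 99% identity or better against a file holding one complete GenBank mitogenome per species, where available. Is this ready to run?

Carry-over between tubes is the obvious worry, but the frequent blanks should expose that. I'm less easy that each name will be inherited from a single record that somebody else identified.

A match shows that two things are alike, and says nothing about whether either was named correctly. An error in the standard passes to every sample that resembles it, and if the rightful name is absent from the collection, nothing competes.

My standards are the mitogenomes. Rodents can carry I. acuminatus as well as I. ricinus, and the 16S region of JN248424.2, a complete mitogenome labelled I. ricinus, matches I. acuminatus perfectly. With that entry in my file, I would record I. acuminatus as the major Lyme vector, while real I. ricinus might go unassigned. Even a 100% cutoff would let the mistake through.

So the plan isn't ready until the references are audited. I'll list the species plausible for these hosts and this region, with synonyms, and gather several independent sequences for each, sequencing our own vouchers to fill gaps. Then I'll align just our amplicon and build a bootstrapped maximum-likelihood tree. Any record that groups with another species, or far outside its own, stays out pending verification. The cutoff will come from the gap between distances within and between the verified species. I'll confirm names with morphology and COI, and before running the nymphs, test the file on known ticks that I left out of it.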